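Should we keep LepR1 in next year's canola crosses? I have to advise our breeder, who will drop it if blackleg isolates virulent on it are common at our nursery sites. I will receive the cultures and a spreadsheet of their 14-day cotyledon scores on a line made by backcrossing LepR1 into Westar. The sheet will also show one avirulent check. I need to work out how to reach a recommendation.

I should advise keeping LepR1 until the high-scoring isolates have been retested with that gene in Topas. Westar-derived LepR1 lines respond weakly, and avirulent isolates sometimes score 7 or more on them. Counting high scores in the spreadsheet could therefore cost us a useful gene. A good check result changes nothing, because only some isolates show the effect.

The cause is unknown. Seed that is not homozygous has not been ruled out for these lines, but I cannot assume that reselecting ours would fix it.

I will get homozygous Topas LepR1 and verify the stock with several avirulent isolates and a virulent one. Each high scorer will go onto our line, Topas LepR1 and susceptible Topas DH16516 together. At 14 days DH16516 must be above 8, or I start again with fresh inoculum. Resistance on Topas LepR1 means avirulence, full disease means virulence, and anything between stays unresolved.

This will describe the isolates without predicting field performance. Only confirmed virulent isolates will count towards dropping the gene.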